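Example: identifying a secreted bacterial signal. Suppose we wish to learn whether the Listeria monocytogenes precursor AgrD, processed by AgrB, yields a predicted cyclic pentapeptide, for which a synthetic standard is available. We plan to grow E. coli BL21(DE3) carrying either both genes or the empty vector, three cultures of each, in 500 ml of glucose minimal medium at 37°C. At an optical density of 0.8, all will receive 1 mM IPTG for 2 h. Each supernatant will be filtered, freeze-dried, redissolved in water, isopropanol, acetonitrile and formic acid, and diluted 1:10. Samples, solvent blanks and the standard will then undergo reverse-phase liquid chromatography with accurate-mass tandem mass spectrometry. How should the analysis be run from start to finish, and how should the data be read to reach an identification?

Freeze-drying concentrates everything nonvolatile in the supernatant, so a host metabolite, medium component or plastic contaminant could give an ion near the predicted mass. However, the empty-vector cultures share the host, medium, IPTG and preparation, and would contain that ion too. An impostor would also have to match the standard's retention time and fragments. The design therefore deals adequately with background.

First, run the standard in positive-ion mode on a water–acetonitrile gradient containing formic acid. Record its retention time, accurate mass, isotope pattern and fragment spectrum, and dilute it to establish the detection limit. Inject solvent blanks until no carryover remains. Then run the three controls and three expression samples under identical conditions, with blanks between them, and finish with the standard to check for drift.

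Next, extract the chromatogram for the protonated peptide within about 5 ppm. For a simple ring, its mass will be 18.011 Da below that of the linear sequence because cyclization removes water. Look for a peak at the standard's retention time, and compare fragment masses and relative intensities at the same collision energy. Finally, add standard to an aliquot of a positive sample, which should give one enlarged peak without a shoulder.

A peak that matches in mass, retention and fragmentation, appears in all three expression cultures, and is absent from controls and blanks identifies the predicted cyclic pentapeptide as a product of agrB and agrD expression.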